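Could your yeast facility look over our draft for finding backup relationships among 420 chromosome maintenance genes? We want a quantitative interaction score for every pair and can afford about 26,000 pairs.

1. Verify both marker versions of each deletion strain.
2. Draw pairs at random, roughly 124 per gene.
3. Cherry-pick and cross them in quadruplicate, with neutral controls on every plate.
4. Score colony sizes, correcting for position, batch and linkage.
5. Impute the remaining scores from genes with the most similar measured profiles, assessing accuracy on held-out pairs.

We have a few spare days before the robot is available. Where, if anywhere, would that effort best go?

There are 87,990 pairs among 420 genes, so colony sizes will supply about 30% of the scores and imputation the other 70%. Strain verification, replication, neutral controls and the listed corrections support the step from colony size to interaction. What supports the step from measured pairs to unmeasured ones?

It depends on recognising genes with similar profiles, and two profiles can be compared directly only where they share tested partners. Although each gene has 124 partners, two random sets overlap at about 124 × 124 / 419, or 37.

Are 37 enough? Most pairs interact weakly or not at all. If 5 to 10% interact appreciably, even two genes with identical biology would share only about two to four informative measurements. Each gene has 419 candidate neighbours, so chance matches will compete with true ones. A correctly chosen neighbour then has only a 30% chance of having been tested against the partner you need.

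Would the held-out pairs protect you? They could reveal the failure, but only after the budget was spent. Overall error could even look respectable, since predicting nearly zero is usually right while missing the backup relationships you want.

The same budget can buy more informative overlap. Crossing 50 common query genes against everything takes 19,725 distinct pairs. The gain from 37 shared partners to 50 is modest, but these can be chosen for interacting widely and representing different complexes and pathways. Every gene is then compared on the same responsive panel, although labs report conflicting results on whether a shared panel predicts unmeasured scores better than a random draw. About 6,300 crosses remain for testing within and between the groups that emerge.

That still risks missing two genes that cover only for each other, since both may have flat profiles until deleted together. Such pairs need direct measurement, and an imputed zero cannot exclude them.

Spend the spare days on step 2, replacing the random draw with that common panel and a targeted second round. Include known paralogue pairs in the direct crosses, and judge held-out accuracy by recovery of strong interactions, reporting unmeasured pairs as unknown if recovery is poor.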